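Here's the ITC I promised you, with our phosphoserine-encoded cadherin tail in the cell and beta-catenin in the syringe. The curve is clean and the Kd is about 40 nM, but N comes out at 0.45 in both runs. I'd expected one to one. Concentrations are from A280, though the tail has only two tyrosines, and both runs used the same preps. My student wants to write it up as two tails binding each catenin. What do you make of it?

My bet is one to one binding, with only about half as much binding-competent tail in the cell as you think. Known structures show one tail stretched along the armadillo repeats, and repeating with the same preps repeats any error. Dead catenin would push N up, so I'd look at the tail.

1. Its concentration is probably overestimated. Two tyrosines give an extinction coefficient of only about 3,000 per molar per cm, so a little nucleic acid or contaminating protein could double the reading. Check the spectrum for a 260 nm excess, then remeasure by amino acid analysis, or A205 in a transparent buffer.
2. It may be only partly phosphorylated. Phosphorylation greatly tightens cadherin binding, so the transition may count only the modified fraction. Run a Phos-tag gel with a lambda phosphatase control, and repurify by anion exchange if you see a mixture.
3. Some may be truncated at the amber codon or proteolysed. Intact mass will show this, and a C-terminal tag helps select full-length material.

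Do the spectrum and gel first, then refit with the corrected concentration. If only the cell concentration was wrong, Kd and enthalpy should barely move.

If N stays near 0.5, recheck the catenin concentration and try fresh preps. Before claiming two tails, your student would need independent evidence, such as sedimentation equilibrium with a labelled tail.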